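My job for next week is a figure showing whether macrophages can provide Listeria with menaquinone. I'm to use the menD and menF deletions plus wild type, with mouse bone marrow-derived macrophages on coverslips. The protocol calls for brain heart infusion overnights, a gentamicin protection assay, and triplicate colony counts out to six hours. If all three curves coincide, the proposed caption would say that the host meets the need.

That caption would mistake an effect of the overnight culture for evidence about the host. Both mutants multiply normally for hours when they come from rich broth, and both are impaired when they come from limiting menaquinone. I should build that into the first run.

I'll need three overnights per strain, making nine: brain heart infusion, minimal medium with generous menaquinone, and minimal medium with 25 ng/ml. Zero isn't an option, as the mutants wouldn't grow. I'll match viable doses and split each infection, giving one set of coverslips 50 μg/ml menaquinone. That add-back matters because a night of limitation might just make the bacteria sickly.

For the denominator I'll use the first count after entry. Dividing by the inoculum would mix the limited mutants' slightly poorer invasion into their growth.

If the generously fed mutants fail too, or there's no rescue, I'll hold the figure and work through medium, starvation damage, delivery and missing intermediates. If only the limited mutants fail and they recover with menaquinone, my caption will say that the requirement depends on prior supply.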